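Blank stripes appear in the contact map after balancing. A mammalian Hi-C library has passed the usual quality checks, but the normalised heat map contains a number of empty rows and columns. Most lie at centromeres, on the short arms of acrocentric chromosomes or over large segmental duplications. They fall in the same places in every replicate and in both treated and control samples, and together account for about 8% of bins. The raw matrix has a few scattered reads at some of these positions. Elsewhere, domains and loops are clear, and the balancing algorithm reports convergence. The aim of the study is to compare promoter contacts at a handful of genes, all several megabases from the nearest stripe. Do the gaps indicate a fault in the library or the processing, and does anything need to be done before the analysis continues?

No, these gaps are expected. Reads cannot be mapped uniquely in centromeres, acrocentric short arms and large duplications, so those bins are masked before balancing to avoid amplifying noise. Losing about 8%, at the same positions in every sample, is unremarkable, and nothing needs repeating.

As you continue with the promoter comparison:

- Use a common mask across samples, excluding any bin filtered in one of them.
- Keep masked bins as missing values, since zeros would bias averages and expected contact frequencies.
- Confirm that your promoter and partner bins survive filtering at the final resolution, because finer binning can mask additional bins.

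Stripes several megabases away will have a negligible effect on local contacts. Shade them grey in figures so that readers do not mistake them for depleted contacts.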